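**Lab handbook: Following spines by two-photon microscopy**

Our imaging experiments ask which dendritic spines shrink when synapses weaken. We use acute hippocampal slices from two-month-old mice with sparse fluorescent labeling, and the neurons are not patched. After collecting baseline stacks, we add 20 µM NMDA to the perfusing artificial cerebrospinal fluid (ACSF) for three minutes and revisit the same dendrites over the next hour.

1. **Use ACSF with 1.3 mM Mg²⁺ and 1 mM ascorbate.** Both reportedly support cell health.
2. **As NMDA delivery ends, immediately perfuse 100 µM APV for five minutes.** This antagonist stops receptor activation while still allowing long-term depression. Rinsing alone can leave neurons permanently depolarized, probably through residual NMDA, and injury could be misread as spine plasticity.
3. **Resume ACSF.** This clears the blocker.
4. **Patch some pilot cells to confirm repolarization.** The degree of protection is unmeasured, and structural images do not report voltage.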